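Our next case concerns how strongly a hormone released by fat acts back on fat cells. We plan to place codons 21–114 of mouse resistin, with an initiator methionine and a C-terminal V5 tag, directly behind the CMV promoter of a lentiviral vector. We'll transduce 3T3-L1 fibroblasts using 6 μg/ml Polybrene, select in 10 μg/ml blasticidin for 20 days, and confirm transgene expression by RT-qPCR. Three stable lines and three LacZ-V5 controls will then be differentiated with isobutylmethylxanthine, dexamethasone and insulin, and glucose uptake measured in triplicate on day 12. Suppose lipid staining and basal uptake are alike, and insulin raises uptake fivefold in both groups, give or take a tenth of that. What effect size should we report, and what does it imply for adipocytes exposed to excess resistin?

A false negative could pass every control here if resistin never reached the medium. Blasticidin resistance establishes integration, RT-qPCR establishes transcription, and lipid staining establishes differentiation. None measures secretion.

Working back to the construct reveals the problem. Residues 1–20 of mouse resistin form its signal peptide, and codons 21–114 encode only the mature chain. With just a methionine in front, the protein will be made in the cytosol and will not enter the endoplasmic reticulum, where it normally forms its disulfide bonds and assembles for export. It will almost certainly remain inside or be degraded. Leakage from dead cells is unlikely to supply much correctly folded hormone. Interference with native resistin is also unlikely, since the two occupy different compartments, so both groups should experience similar endogenous levels.

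The measured ratio of insulin responses is about 1.0, with roughly 10% spread, but that zero effect applies only to a leaderless construct. No effect size for excess extracellular resistin can be reported, because that exposure was almost certainly never created. The experiment needs codons 1–114, with increased resistin confirmed in the medium by ELISA and a non-reducing V5 blot, or treatment with active recombinant resistin.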